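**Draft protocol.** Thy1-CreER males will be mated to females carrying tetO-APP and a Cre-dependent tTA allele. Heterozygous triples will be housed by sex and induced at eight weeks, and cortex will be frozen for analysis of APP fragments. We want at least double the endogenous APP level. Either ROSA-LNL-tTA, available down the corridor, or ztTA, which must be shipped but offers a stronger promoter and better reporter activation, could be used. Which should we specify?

**Comments.** The argument for shipping rests on how one link behaves in a different chain. Such a ranking can reverse completely, because the final product requires every link to function with its actual neighbours. Extra strength at one point cannot make up for a break at another.

In this protocol the converter has to connect Thy1-CreER to tetO-APP, and ztTA should be expected to leave you with no human APP fragments to analyse. It gives no detectable cortical transgene in this cross, while ROSA-LNL-tTA gives two to three times endogenous APP. The cause has not been identified, and the observation comes from only one laboratory. Please revise as follows.

1. Specify ROSA-LNL-tTA, and allow for zero expression in any combination not yet tested.
2. Before expanding, breed about four mice per group: nontransgenic, responder only, converter plus responder, and triples with and without tamoxifen.
3. Pilot the tolerability of 180 mg/kg tamoxifen intraperitoneally on five consecutive days, since it can kill some mice. Harvest two weeks after induction.
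4. Look for human APP with 6E10, alongside a known positive lysate.
5. Quantify total APP with Y188, normalising to GAPDH and then to the nontransgenic mean. Scale up if induced triples reach twofold.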